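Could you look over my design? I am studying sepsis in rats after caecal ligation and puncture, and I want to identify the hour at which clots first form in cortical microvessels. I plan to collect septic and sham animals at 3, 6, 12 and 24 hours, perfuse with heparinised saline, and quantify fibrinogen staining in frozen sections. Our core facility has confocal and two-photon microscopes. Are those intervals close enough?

Change the preparation before the intervals. A heparinised flush leaves firmly lodged material, while the first coagula may still be moving or dissolving. However closely you sample, you could date onset late, and flushed shams would give no warning.

Make live two-photon imaging your onset measurement, without heparin. Thin the skull with pauses and irrigation to avoid heat injury. The mouse labelling recipe is 100 µL of green fluorescent fibrinogen (1.5 mg/mL) intravenously 48 and 24 hours beforehand, plus 2% Evans blue (4 mL/kg intraperitoneally). Pilot the doses and window for rats.

Starting at your earliest hour, collect stacks at four to six sites and 15–45-minute movies in both groups. Aggregates appear bright against dim flowing fibrinogen. Count travelling coagula apart from fixed plugs, and note dark segments without flow, which may hide unlabelled clots. Analyse by rat, and go earlier if three hours is positive.

This advice rests on limited mouse evidence, so perfuse and stain the imaged brains to see what sections miss. Report the first coagula and the first flush-resistant deposits separately.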